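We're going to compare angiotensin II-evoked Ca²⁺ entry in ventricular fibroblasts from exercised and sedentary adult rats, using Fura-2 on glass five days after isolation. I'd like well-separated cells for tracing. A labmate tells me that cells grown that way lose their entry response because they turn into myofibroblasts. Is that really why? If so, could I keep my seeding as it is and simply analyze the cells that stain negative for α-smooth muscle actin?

That explanation is possible, but it has not been established. Adult mouse cardiac fibroblasts grown sparsely on glass both express α-smooth muscle actin (α-SMA) and lack measurable entry, which does not show that one causes the other. You therefore cannot rely on selecting unstained cells.

Whether rat cells share the density effect is unknown, so begin by splitting one preparation between sparse and dense plating on identical coverslips. For the dense arm, aim above about 300 cells/mm². Set down 10,000 pre-plated cells in a 10 µL drop within about 6 mm on dry glass, and add medium after 1–2 hours in a humidified incubator. On day 5, give 100 nM angiotensin II in Ca²⁺-free solution with 300 µM EGTA, then return 2 mM Ca²⁺.

Entry confined to the dense arm means you should plate densely. Entry in both lets you choose by the α-SMA phenotype you want. With entry in neither, look at α-SMA, dye loading, your agonist stock and thapsigargin-evoked entry. If you can't spare the cells, plate densely and match nuclear counts between exercised and sedentary groups.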